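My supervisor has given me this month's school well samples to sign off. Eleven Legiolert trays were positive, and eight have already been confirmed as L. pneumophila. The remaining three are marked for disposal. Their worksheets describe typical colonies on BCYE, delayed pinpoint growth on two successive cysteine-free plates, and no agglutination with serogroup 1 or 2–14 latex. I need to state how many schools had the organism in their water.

Those three trays must stay out of the autoclave. Two failed tests look convincing, but a single environmental L. pneumophila strain can produce both results, and its weak growth without cysteine survives subculture. For now, I have eight confirmed and three presumptive.

The quickest answer is mip qPCR straight from the wells. I will centrifuge 1 mL from each at 13,000 × g for two minutes, resuspend each pellet in 200 µL of water, and give it ten minutes at 95°C. Each 10 µL reaction gets 1 µL.

For conflicting results or counts above the action level, I will add duplicate MALDI-MS, looking for at least one score over 2.00. An unidentified spectrum decides nothing.

A school joins the confirmed total if either method finds L. pneumophila, with the atypical results noted. Before dropping one, I need its other positive wells and any positive dilutions to fail species testing too.

I do not know whether such strains occur in our aquifer, so I cannot assume the total is eleven either.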